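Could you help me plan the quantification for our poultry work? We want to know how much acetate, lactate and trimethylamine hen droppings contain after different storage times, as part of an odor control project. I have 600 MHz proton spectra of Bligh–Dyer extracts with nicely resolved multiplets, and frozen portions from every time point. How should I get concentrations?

Ordinarily you would integrate against TSP, but that also counts any broad 1–5 ppm background, which can vary among droppings even with beautifully resolved multiplets. I would remeasure all time points as fecal water, spun through 3 kDa filters (rinsed ten times) at 14,000 × g for 30 minutes at 4 °C. Failing that, filter a few matched portions per time point. Subtract a moving minimum from your existing spectra, re-zero on a signal-free stretch, and omit water before integrating. Begin at ±175 Hz, but let the filtered baselines decide one common width, since that starting value may suit chickens poorly.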